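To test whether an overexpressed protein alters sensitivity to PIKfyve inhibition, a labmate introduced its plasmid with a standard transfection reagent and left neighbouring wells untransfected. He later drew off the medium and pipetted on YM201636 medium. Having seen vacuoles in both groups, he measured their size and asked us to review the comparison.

We advised repeating it with at least three washes in warm complete medium before dosing, applied equally to every well. Drawing off the medium once leaves traces of transfection reagent, which can precipitate YM201636. Only his transfected wells faced that risk, so underdosing could look like protection by the protein. Seeing vacuoles in both groups cannot establish equal exposure, as even 100 nM can produce some. He should also include mock-transfected wells. If these respond less than untransfected wells, or crystals appear, he should wash more before raising the concentration.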